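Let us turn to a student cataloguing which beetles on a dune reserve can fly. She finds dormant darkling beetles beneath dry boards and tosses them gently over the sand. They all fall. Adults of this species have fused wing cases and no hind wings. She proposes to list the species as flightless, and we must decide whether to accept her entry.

We should accept it. When would a failed toss deserve suspicion? It would if a dormant beetle had working wings and merely lacked the motivation to use them. For an animal that shuns moisture, we would then provide a wet earthen tile ringed by water, making flight its escape. But recall the anatomy here. Beetles fly with their hind wings, and these have none, so no stimulus could uncover a hidden ability. She records the species as flightless, cites the missing wings, and moves on to the next.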